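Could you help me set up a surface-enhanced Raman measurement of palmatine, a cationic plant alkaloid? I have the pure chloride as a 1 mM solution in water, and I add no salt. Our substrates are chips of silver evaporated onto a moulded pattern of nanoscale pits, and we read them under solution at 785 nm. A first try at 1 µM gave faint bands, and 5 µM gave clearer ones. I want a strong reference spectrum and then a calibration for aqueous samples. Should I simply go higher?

Yes, go higher, and build an ordinary adsorption curve. I would be wary if the palmatine were aggregating a silver colloid by itself. There the dose determines which clusters form, and an excess can weaken the spectrum severalfold. Your silver is a film on a moulded pattern, so the enhancing structures exist before the sample arrives. More palmatine should fill more sites until the response levels off.

1. Record a water blank on a clean chip so that you can recognise background bands.
2. Prepare 0.3, 1, 3, 10, 30 and 100 µM solutions in water. Use a fresh chip from the same lot for each, since adsorbed palmatine may not rinse away.
3. Follow a low concentration over time to see how long the signal takes to settle. Use that soaking time and the same solution volume throughout.
4. Choose a laser power at which successive spectra from one spot stay unchanged. Keep the power, focus and exposure fixed, and measure about ten spots per chip.
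5. Subtract the baseline, integrate one well-resolved band and plot its mean area against concentration. Repeat with further chips to estimate the variation between them.
6. Take your reference spectrum at the lowest concentration on the plateau. If the curve is still climbing at 100 µM, extend the series.
7. For calibration, try the Langmuir form, I = I_max Kc/(1 + Kc), where I is band area, I_max is its plateau value, c is concentration and K is the adsorption constant. Inspect the residuals, and use an empirical curve if the fit is poor.
8. Read unknowns from the rising part of the curve, diluting any that fall on the plateau, where intensity says little about concentration. Include an independently prepared standard to check the calibration.

The improvement you saw at 5 µM is what increasing coverage should produce, so carry on upwards.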